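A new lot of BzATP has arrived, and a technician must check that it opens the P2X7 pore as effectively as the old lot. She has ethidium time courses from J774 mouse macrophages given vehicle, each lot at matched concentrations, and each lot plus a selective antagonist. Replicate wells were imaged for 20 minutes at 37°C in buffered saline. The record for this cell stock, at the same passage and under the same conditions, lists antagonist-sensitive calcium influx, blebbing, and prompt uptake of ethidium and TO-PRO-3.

The natural first move is to count ethidium-positive cells and compare the lots. Whether that works follows from how the signal arises.

Ethidium is largely excluded by resting cells and brightens when it enters and binds nucleic acids. A bright nucleus therefore shows that some route has opened. Because ethidium is small, that route need not be the canonical pore. In uncharacterized cells, one would have to test a larger dye and compare onset times. This stock, however, already shows prompt, antagonist-sensitive TO-PRO-3 entry under the same conditions. Its large pore is validated, and ethidium alone is a reasonable readout.

The calculation can then be built in five steps.

1. Detaching cells can stain regardless of receptor activity, so restrict the analysis to attached cells. Call their number in each well N.
2. Unstimulated cells have some background fluorescence. Measure its mean, m, and standard deviation, s, in the vehicle wells, and set the threshold T = m + 3s.
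3. Dye accumulates over time, so count every well at the same moment, here 20 minutes. If n cells exceed T, the percentage positive is P = 100 × n/N.
4. A few cells may stain without agonist. Remove their contribution by calculating R = P(lot) − P(vehicle) at each concentration, and check that the antagonist brings R close to zero.
5. A weaker lot can reach the same endpoint later, or look equal at a saturating dose. Compare R at concentrations below the plateau, and read the time of first threshold crossing from the existing recordings.

If the responses and their timing agree within the laboratory's usual acceptance limits, allowing for variation among replicates, she can accept the new lot. Consistently lower or later uptake suggests lower activity, and she should check how the stock solution was prepared. The ethidium data she already has are sufficient for this decision.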